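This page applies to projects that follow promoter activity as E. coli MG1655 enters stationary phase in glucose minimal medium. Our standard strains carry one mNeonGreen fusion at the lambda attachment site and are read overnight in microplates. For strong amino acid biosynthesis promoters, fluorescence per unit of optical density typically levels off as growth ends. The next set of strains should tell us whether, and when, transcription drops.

1. Add the ASV degradation tag, using a host with functional ClpXP protease. Stable protein hides declines, whereas ASV gives the unusually tag-sensitive mNeonGreen a half-life of around an hour.
2. Do not copy AAV or LVA from plasmid designs without testing ASV alongside. At single copy, either can abolish a strong promoter's signal.
3. Place an untagged fusion at the same site and include plain MG1655. These reveal the margin above background. If only the tagged fusion is dark, reduce tag strength or increase expression.
4. Treat sensitive cultures with chloramphenicol plus spectinomycin, then read every ten minutes for three hours. Blocking synthesis exposes decay.
5. Subtract background, normalize to optical density, and note when the tagged-to-untagged ratio halves. The ratio separates the tag's effect from changes common to both strains.
6. Repeat for each relevant growth phase and test a known shutoff, because the reporter must respond under your actual conditions.

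Complete these checks for every new fusion. Support for ASV is narrow, labs do not all agree, and its behavior in prolonged starvation is unestablished.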